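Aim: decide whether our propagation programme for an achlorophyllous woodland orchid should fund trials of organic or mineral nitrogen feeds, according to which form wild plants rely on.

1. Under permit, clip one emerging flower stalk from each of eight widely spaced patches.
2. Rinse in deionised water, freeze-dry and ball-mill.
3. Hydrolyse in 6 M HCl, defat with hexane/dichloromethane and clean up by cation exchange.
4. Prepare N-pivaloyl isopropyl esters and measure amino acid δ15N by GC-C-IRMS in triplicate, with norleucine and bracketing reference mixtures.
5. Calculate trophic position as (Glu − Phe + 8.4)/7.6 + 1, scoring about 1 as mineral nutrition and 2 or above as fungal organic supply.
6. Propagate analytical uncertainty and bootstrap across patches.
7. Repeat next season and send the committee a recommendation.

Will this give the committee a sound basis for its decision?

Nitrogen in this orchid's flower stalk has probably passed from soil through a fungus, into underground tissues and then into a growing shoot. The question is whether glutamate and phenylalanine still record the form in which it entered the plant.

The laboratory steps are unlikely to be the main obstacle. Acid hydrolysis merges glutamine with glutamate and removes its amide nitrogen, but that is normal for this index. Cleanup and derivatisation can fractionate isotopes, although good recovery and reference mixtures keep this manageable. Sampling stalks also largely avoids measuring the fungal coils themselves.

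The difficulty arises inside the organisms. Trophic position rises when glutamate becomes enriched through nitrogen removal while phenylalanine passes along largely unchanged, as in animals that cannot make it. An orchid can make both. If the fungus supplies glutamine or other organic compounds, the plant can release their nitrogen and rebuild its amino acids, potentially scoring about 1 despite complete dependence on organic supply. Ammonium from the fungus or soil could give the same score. Is the information lost, then, or only hidden by subtracting one amino acid from the other? A fungus should have heavier glutamate than green plants do, while an orchid making phenolics should leave its remaining phenylalanine heavy. Principles alone do not give the balance. It has been found experimentally in fungus-fed plants that phenylalanine can end up roughly 10 to 20‰ above the fungus while glutamate barely changes, although the evidence for that size is thin. Both values are high, yet the score is about 1 or less, so the committee would probably be steered towards mineral feeds even if the supply were organic.

None of the planned checks would expose this. Norleucine and reference mixtures test the measurement, which would be accurate. Triplicates and bootstrapping describe scatter, whereas every patch shares the bias, and a second season would repeat it.

The plan needs two changes. First, sample several green plants within about 2 × 2 m of each of the eight stalks, along with fungal partner tissue where obtainable. Second, replace the score with separate comparisons for glutamate and phenylalanine. Recommend organic trials if both are clearly enriched over the neighbours, with further support if phenylalanine exceeds its fungal value by more than glutamate does.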